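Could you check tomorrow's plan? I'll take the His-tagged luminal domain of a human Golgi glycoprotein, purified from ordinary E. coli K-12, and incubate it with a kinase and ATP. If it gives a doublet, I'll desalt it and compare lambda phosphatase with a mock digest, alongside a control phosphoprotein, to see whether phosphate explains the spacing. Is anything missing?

You're judging one modification by band position on a protein known for carrying another, and a second modification can sometimes hide the first. With N-glycoproteins, a pair can outlast phosphatase and PNGase F individually but become one band after both, possibly because the sugars mask the shift or block access. Even a successful control doesn't excuse you from the combined digest in that case.

That needs sugars on the actual molecules in your tube, though, and K-12 has no N-glycosylation machinery. Your domain is already free of N-glycans.

Go ahead with phosphatase alone. Supply manganese, omit phosphatase inhibitors, incubate the mock identically, and look in adjacent lanes for one band containing the signal of both.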